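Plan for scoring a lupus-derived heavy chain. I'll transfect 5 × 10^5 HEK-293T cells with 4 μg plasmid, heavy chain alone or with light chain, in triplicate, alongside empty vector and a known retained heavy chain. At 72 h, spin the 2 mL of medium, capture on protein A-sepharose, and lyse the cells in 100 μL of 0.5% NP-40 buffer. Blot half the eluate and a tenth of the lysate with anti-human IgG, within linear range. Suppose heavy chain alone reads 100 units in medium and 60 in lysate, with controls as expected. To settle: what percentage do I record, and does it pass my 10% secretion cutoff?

The lanes represent different fractions of each sample, so I need to scale them first. Half the eluate gives 100 units, making 200 in the medium. A tenth of the lysate gives 60, making 600 in the cells. The total is 800 units.

Could the medium signal have come from cells rupturing over 72 h? Leakage alone would have to release about a quarter of all the recovered heavy chain, and even reaching my cutoff would take a tenth. The known retained heavy chain goes through the same transfection and incubation, so leakage on that scale should put it in the medium too. It stayed in the cells as expected, which makes rupture an implausible explanation. Any incomplete protein A capture would only make my figure an underestimate.

The secreted fraction is 200 divided by 800. I'll record 25% secretion at 72 h for the heavy chain without light chain, which comfortably passes the 10% cutoff.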